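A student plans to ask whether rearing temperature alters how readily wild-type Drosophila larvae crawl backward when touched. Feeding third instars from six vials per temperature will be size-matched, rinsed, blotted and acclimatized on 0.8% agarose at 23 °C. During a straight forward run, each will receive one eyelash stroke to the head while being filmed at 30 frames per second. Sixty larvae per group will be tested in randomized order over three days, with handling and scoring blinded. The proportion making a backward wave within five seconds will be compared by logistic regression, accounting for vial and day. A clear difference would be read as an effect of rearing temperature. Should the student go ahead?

Following a larva from vial to camera, I first wonder what rinsing and blotting do besides cleaning it. Both are mechanical stimuli and could briefly arouse or habituate the animal. However, both groups get the same blinded handling and time to settle, and waiting for a straight forward run means each larva is touched in a similar behavioural state. Removal from food starts mild deprivation, but that is also shared.

The agarose supplies moisture and sets traction as well as providing a floor. At 0.8% it is soft enough that some larvae may dig, but a digging larva would not meet the forward-run requirement. Light for filming can itself provoke avoidance, yet steady illumination common to both groups is unlikely to produce reversals timed to the stroke. The eyelash delivers variable force, though blinding keeps that from tracking the group, and one stroke leaves no room for habituation across trials.

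The 23 °C arena gives me more pause, since it may be a warming for one group and a cooling for the other. Acclimatization should reduce the immediate reaction, and any lasting difference in how larvae respond at 23 °C is itself a consequence of rearing. Testing each group at its own temperature would mix that history with direct effects on nerve and muscle.

Temperature also changes growth and developmental speed, but choosing size-matched, feeding third instars limits differences in touch geometry and avoids the behavioural shift at wandering. Could slower larvae simply miss the scoring window? A wave takes roughly a second, so five seconds at 30 frames per second should capture even sluggish responses.

The student should go ahead as planned. I am fairly confident that none of these risks would create a misleading result, and a clear difference could reasonably be read as an effect of rearing temperature on touch-evoked backward crawling at 23 °C.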